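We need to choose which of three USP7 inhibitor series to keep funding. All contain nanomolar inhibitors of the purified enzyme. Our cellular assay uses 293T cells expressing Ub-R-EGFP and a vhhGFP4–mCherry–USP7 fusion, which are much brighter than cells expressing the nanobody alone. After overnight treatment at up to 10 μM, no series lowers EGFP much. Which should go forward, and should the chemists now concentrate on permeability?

The decision depends on how far complete inhibition could lower EGFP. Write the signal as F = D + a(A − D), where A is untreated fluorescence, D is fluorescence without catalysis, and a is the fraction of catalytic rescue remaining. A perfect inhibitor therefore leaves F/A = D/A.

With tightly binding vhhGFP4, even dead USP7 stabilizes the reporter almost fully, well beyond the nanobody alone. D/A approaches one, so permeable and impermeable inhibitors both look inactive. Subtracting D leaves mostly noise.

You must lower D physically. Introduce R35Q into the nanobody, at the arginine just before the conserved framework 2 tryptophan. This weakens binding while keeping about half the active enzyme's rescue. Compare active, dead and nanobody-only constructs at matched mCherry, and confirm that the dead fusion is dim and FT671 lowers the active signal.

Then titrate each series in stable pools for 16–24 hours, fit IC50 values, and counterscreen against a second tethered deubiquitinase. Base funding on those results. The present data justify neither dropping a series nor redesigning it for permeability.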